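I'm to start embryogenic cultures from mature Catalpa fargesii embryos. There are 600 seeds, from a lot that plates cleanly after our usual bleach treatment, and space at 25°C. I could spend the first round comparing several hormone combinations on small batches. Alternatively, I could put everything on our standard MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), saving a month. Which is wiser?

Contamination is the obvious fear with tree seed, but this lot plates cleanly.

Saving that month means trusting a recipe established elsewhere. Species can respond quite differently to the same hormones, so an untested standard can consume a whole collection. The close relative C. bungei gives only brown, dying callus from mature embryos on that medium, and nobody knows why. With evidence from one genotype of another species, I can only suspect the same here, but I could lose all 600.

I'll run the comparison. Alongside our standard, I'll try MS with 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L BA, since the upper two give green callus on over half of C. bungei explants. At 20 days I'll count each colour separately. Green, compact callus will go to DKW with 2.0 mg/L BA, 1.0 zeatin and 0.1 NAA, then back to MS with 1.5 mg/L BA, 0.2 zeatin and 0.1 NAA, which is where any embryogenic tissue should appear.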